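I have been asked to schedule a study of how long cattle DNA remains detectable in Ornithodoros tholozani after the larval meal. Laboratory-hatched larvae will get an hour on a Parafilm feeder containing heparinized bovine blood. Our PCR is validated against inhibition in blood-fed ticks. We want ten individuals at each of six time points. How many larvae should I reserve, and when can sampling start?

Haem inhibiting the PCR would ordinarily bother me, but the validation covers it.

My numbers rest on something earlier, though: a very small animal has to load itself with the sample through a barrier. If it cannot, the number exposed says little about the number loaded. These larvae do not readily feed through membranes, probably being too small to attach. I would run short of fed ticks or, if I sampled indiscriminately, mistake DNA that was never swallowed for DNA rapidly digested.

They do engorge when submerged, so I will build the calendar around that. At 14–32 days after hatching, groups of five go into 100 µL of heparinized bovine blood overnight at 35°C. Next morning I will wash them three times in phosphate-buffered saline, dry them, and put each engorged larva in its own ventilated tube. Removal will be time zero, with the meal dated only to that night. Washed larvae that stayed flat can help reveal DNA carried on the surface. I will run a few tubes first, then divide sixty by the fraction recovered alive and engorged, and add spares for later deaths.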